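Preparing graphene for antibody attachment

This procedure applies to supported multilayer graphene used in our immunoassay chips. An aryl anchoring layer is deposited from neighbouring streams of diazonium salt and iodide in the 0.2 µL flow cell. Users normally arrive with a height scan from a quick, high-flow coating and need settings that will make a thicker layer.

1. Begin at 30 µL/min per inlet, giving 0.2 seconds of residence. Much faster flow limits reaction, while much slower flow can also leave a monolayer, apparently because accumulated iodine removes the aryl radicals.

2. Repeat at 15 and 60 µL/min for the same duration, because the starting value is only a rough guide from graphite.

3. Select the flow giving the tallest step by atomic force microscopy. Use matching locations, because height varies within the cell.

4. Thicken further by pumping longer, allowing an hour or two. Extra time supplies radicals without raising the steady iodine concentration.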